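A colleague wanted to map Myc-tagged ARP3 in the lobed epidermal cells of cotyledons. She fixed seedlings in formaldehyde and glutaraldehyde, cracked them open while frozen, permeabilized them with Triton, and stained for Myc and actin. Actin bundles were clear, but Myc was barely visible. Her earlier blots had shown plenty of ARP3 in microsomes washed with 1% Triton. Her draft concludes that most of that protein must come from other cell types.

Aldehydes followed by detergent are the standard preparation, but they can let ARP2/3 escape from these cells, even when it withstands Triton in microsomes. Her actin staining shows that antibodies got in, so she must consider extraction before concluding anything about abundance.

She should repeat the experiment with the amine-to-thiol crosslinker MBS, freshly diluted from dry DMSO. Both baths use 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton at pH 6.9 and room temperature, free of Tris, glycine and thiols. The first contains 400 µM MBS without aldehydes and lasts 20 minutes. The second contains 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde and lasts an hour. She can then wash, shatter, permeabilize for an hour in PBS with 0.1% Triton, and stain. Merely switching to saponin would be an untested remedy.

Because the loss has not been quantified, she should run her original preparation and untagged seedlings alongside, keeping the microscope settings constant.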